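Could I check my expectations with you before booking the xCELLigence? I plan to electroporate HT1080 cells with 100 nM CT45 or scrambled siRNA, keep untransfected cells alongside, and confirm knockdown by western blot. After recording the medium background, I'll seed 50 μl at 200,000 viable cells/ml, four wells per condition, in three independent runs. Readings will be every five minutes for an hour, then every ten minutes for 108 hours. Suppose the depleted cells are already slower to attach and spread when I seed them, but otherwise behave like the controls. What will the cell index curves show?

Each well receives 10,000 viable cells, but cell index registers only those that contact the electrodes and impede current. It combines cell number, covered area and tightness of adhesion, relative to the medium background. Depleted and control cells should sink at the same rate, after which the depleted ones stay rounded longer and contribute less signal each.

One concern is whether slow cells get lost along the way. There is no wash or medium change in the plan, so they remain in the well and register once they spread. The delay would have to be long enough to cause death or appreciably postpone division to leave a lasting deficit, which the stated assumption excludes. Electroporation can itself injure cells that still count as viable, but scrambled cells share that treatment, and the untransfected wells show its size.

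The difference could also be lost between seeding and the final number. Attachment during a long bench wait goes unrecorded, and normalising to an early time point divides the depleted curve by a smaller value, making later growth look falsely faster. A short, consistent loading interval and unnormalised cell index avoid both. Readings every five to ten minutes easily resolve spreading that takes a few hours.

The depleted curves should therefore rise later and less steeply, lying below the scrambled curves for roughly the first few hours. As spreading finishes, they should catch up, follow essentially the same growth curve and reach a similar plateau. HT1080 cells at this density will probably become confluent within roughly two to three days, and all groups may decline later as the medium is exhausted. The informative comparison is the early slope or time to half of the initial rise. Later convergence is expected from the adhesion delay alone and does not imply that knockdown has worn off.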